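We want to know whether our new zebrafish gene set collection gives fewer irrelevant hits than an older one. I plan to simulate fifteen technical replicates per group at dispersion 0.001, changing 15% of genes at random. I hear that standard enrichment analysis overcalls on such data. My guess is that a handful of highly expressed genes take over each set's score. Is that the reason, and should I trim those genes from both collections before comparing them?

It could be the reason, but that has not been shown, and I would not build the comparison around it.

The overcalling itself is established. With simulated dispersions up to 0.01, gene set enrichment analysis (GSEA) using sample permutation and signal-to-noise scores finds many sets significant among randomly scattered changes. Fifteen replicates will not protect you. Low dispersion also makes changed genes score higher as their counts rise, which fits your idea. Yet it may be that changed genes score so strongly at any abundance that a normal proportion of them carries a set over the threshold. In that case, trimming would damage your collections and leave the false hits in place.

Changing the test is known to avoid these calls in simulation. Sort genes by their signed differential score, supply that list to GSEAPreranked, and choose the unweighted "classic" statistic. Because it permutes genes, it will probably make errors of its own if you add correlation within sets.

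Leave both collections intact, compare them with unweighted preranked GSEA, and recheck any sets that decide the comparison with camera, which adjusts for correlation.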